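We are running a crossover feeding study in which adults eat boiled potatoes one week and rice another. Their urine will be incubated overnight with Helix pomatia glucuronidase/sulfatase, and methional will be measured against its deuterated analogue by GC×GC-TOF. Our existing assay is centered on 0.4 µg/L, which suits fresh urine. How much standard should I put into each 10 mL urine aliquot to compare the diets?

Methional can rise about tenfold during this treatment, even though it has no obvious conjugation site. A spike matched to fresh urine would therefore leave many digests above your curve.

Multiply fresh concentration by urine volume and expected rise: 0.4 ng/mL × 10 mL × 10 gives about 40 ng, added after incubation. Calibrate from 1:5 to 5:1 analyte to standard. That factor is provisional and may shift with diet, so first measure several urines from each period with and without treatment, then adjust the spikes toward 1:1.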